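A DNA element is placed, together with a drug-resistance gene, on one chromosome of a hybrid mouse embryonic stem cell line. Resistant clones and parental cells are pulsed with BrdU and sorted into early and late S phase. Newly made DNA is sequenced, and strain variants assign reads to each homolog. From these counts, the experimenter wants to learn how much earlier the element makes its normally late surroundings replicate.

The resistance gene is an active transcription unit on the same allele as the element, so the reads reflect both.

For each allele and 50-kb bin, define T = log2(early/late). Subtracting the homolog removes influences shared within a sample, and subtracting the parental difference removes natural allelic asynchrony:

A = (T_edited − T_homolog) − (the same difference in parental cells).

What remains is A = element effect + marker effect + their interaction. Reading A as the element's effect therefore requires making the other terms negligible.

The customary mouse PGK promoter can make the marker term positive, probably through elongation. Human PGK generally keeps it near zero, so choose that promoter and verify its sequence. This holds only for a short, terminated transcript, because either promoter can advance timing when driving a long gene.

No universally safe expression level is known. Measure the marker term in biological replicates of a cassette-only insertion at the same site, both per bin and across the domain.

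That control cannot reveal an interaction. If allele-resolved nascent RNA sequencing shows that the element increases transcription, excise the cassette and measure A again.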